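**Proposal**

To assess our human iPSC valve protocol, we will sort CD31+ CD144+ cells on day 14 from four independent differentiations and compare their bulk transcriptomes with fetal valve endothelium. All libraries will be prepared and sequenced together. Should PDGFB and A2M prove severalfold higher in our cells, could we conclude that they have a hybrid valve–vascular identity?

**Colleague's comments**

A sequencing batch effect is the obvious objection, but processing the libraries together answers it.

My concern is that two agreeing markers are treated as proof of one population. Agreement adds little when an unwanted population supplies both. In short bowel syndrome, several genes of a bile acid pathway turn up in stool that nearly lacks its products, probably because other bacteria carry similar genes.

Vascular endothelium supplies both of your markers, and arises even in valve protocols. A 20% admixture would inflate a tenfold vascular-enriched transcript 2.8-fold without a single hybrid cell, so the conclusion would not follow.

Please divide the live CD144+ gate before sequencing. Take LEPR+ CLDN5− cells as endocardial-enriched and CLDN5+ cells as the vascular comparator, recording their proportions in each batch. NPR3 cannot replace LEPR, since it would exclude the valve cells. Validate the antibodies on unfixed cells, and check separation by qPCR for ART4 and PREX2. If the vascular signature persists after a clean split, test for coexpression in individual cells before calling it hybrid.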